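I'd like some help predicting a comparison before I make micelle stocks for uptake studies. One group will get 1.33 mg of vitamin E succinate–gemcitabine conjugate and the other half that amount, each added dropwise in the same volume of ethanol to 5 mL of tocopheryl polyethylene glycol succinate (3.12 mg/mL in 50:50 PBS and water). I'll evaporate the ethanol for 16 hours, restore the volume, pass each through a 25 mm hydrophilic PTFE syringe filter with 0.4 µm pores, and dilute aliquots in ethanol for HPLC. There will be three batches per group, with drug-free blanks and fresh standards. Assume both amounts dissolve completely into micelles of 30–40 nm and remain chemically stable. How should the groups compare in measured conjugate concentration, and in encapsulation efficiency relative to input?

The mass balance sets the starting expectation. With the volume restored to 5 mL, 1.33 mg gives 0.266 mg/mL and 0.665 mg gives 0.133 mg/mL. Each batch contains 15.6 mg of surfactant, roughly 12 or 23 times the conjugate mass, at a concentration well above its critical micelle concentration of about 0.2 mg/mL. Given complete solubilisation and chemical stability, any difference in efficiency would have to arise during handling.

The most plausible source is adsorption to the filter, because a fixed loss would penalise the lower dose twice as heavily. A 10% loss from that group would require about 65 µg to remain on the membrane. Hydrophilic PTFE is a low-binding material, the conjugate is held within PEG-coated micelles, and the excess surfactant competes for any hydrophobic sites. Losses should therefore be a few percent at most, as a rough estimate. Sieving is also negligible, since the pores are at least ten times the micelle diameter.

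Liquid retained in the filter could matter if efficiency were calculated from the collected volume. A hold-up of roughly 0.1–0.2 mL would lower recovered mass by 2–4%, but it would do so equally in both groups and would leave concentration unchanged. Dilution in ethanol then breaks up the micelles, making the conjugate available for HPLC measurement.

The full-dose group should therefore measure about 0.27 mg/mL and the half-dose group about 0.13 mg/mL after correction for dilution, a ratio of 2:1. Encapsulation efficiency, calculated as concentration times 5 mL divided by input, should be essentially the same in both and close to 100%. The quantity that differs is drug loading, at about 7.9% versus 4.1% of combined conjugate and surfactant mass.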